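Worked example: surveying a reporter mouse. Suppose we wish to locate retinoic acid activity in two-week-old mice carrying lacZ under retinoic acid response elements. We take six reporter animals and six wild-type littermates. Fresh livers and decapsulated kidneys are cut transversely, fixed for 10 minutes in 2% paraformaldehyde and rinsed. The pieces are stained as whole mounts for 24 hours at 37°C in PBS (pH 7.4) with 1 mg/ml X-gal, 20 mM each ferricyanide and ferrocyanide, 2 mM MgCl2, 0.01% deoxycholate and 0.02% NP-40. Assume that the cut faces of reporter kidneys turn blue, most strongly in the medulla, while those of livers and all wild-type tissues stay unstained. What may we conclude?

Unstained wild-type tissues make endogenous β-galactosidase an unlikely source of the blue, as expected at pH 7.4. If the survey misled despite these controls, the error would be a false negative, which wild types cannot reveal.

One candidate is substrate access, since X-gal penetrates dense tissue poorly and the core of a piece may stay white. Here, however, the comparison is between cut faces, where cortex, medulla and liver all meet the detergent-containing solution directly for 24 hours. To explain a blank liver, substrate would have to be excluded from even the outermost cells, which is implausible. Penetration could modestly affect intensity, but is unlikely to create this pattern. Ten minutes in 2% paraformaldehyde is also too mild to plausibly destroy the enzyme in one organ while sparing it in another.

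The other candidate is the transgene, which need not respond equally in every cell type. This is a real limit on interpreting the liver, an organ known to use retinoic acid signalling, but it does not undermine the positive kidney result.

The staining therefore shows genuine reporter activity in the two-week-old kidney, strongest in the medulla, with none detectable at the liver's cut faces. This supports retinoic acid receptor-driven transcription in the kidney at or shortly before sampling. It does not establish that liver lacks signalling. That stronger claim would require, at least, showing that a retinoic acid dose can induce the reporter there.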